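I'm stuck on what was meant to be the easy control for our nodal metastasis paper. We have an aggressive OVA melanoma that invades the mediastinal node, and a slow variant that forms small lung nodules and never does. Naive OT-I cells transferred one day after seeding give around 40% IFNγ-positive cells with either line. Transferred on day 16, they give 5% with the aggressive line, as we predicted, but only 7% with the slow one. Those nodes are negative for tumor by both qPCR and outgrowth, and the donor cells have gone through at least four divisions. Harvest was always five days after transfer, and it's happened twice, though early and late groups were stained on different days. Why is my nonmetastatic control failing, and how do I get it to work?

Your control is probably telling you that the defect requires neither nodal metastasis nor progressive growth. Small, established melanoma lung nodules can supply enough antigen for division yet induce little IFNγ. Day 1 is likely the exception, perhaps because dying injected cells activate dendritic cells, so treat that 40% as a positive control.

Models differ, so check yours by adding day 7 transfers with both lines, verifying node status at transfer and harvest. Also exclude staining day, since a weak restimulation would lower both late groups. Stagger seeding so all groups share one transfer and harvest, include an OVA-immunized positive control, and restimulate together with SIINFEKL and brefeldin A for five hours. Compare IFNγ within matched divisions.

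If the slow group recovers while the aggressive stays low, your control works. If the immunized control fails, fix the assay.

If established tumors with clear nodes still give low IFNγ, revise the claim rather than tuning the control. Compare invaded and uninvaded nodes within the aggressive line at matched lung burden to test whether invasion adds anything.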